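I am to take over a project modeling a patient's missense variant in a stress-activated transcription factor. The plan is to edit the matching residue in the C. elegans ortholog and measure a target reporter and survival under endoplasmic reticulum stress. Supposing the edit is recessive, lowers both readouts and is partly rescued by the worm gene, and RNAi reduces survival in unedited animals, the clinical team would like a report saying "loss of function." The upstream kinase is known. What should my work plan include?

I should knock the gene down in the edited worms and compare them with nulls before sending any classification. All the proposed evidence is compatible with a harmful, active protein. Worm ATF-7 P58S is recessive and partly rescuable, and RNAi in wild type also impairs survival, yet that variant is a gain of function that holds its targets down. Our variant might behave similarly.

First, I will place edited and unedited L4 animals on RNAi bacteria and on empty vector, then score their progeny. The edited animals matter most. If removing their protein brings the reporter back, that protein causes the defect. I will score survival separately and will not demand full recovery, since knockdown also removes any useful activity. If nothing changes, I will verify depletion before interpreting it.

Second, I will obtain two independent nulls. Since we are editing anyway, I can make deletions directly. I will compare variant homozygotes and variant/null animals with null homozygotes, alongside wild type and each allele over wild type. A simple loss should be no more severe than having no gene.

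Third, I will measure endogenous targets in nulls and wild type, both at rest and under endoplasmic reticulum stress. Failed induction would establish a positive role that resting samples alone would miss.

Fourth, normal resting expression would not exclude repression. I will combine a factor null with a null of the upstream kinase and ask whether expression that is low in the kinase mutant recovers. If it does, I will add back the wild-type factor to confirm that it falls again.

I will report loss of function in the worm model only if the variant is no worse than the nulls and verified knockdown leaves it unreverted. Reversion with a defect exceeding the nulls will mean reporting a gain. Until those results are in, I will tell the clinical team that the variant is unclassified.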